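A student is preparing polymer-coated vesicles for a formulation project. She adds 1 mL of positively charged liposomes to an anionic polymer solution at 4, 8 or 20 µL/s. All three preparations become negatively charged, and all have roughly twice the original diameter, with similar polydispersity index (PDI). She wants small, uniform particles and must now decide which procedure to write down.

**1. Has she shown that addition rate is unimportant?**

No. Addition time is volume divided by rate, so her additions lasted 250, 125 and 50 seconds. All may be slow enough to aggregate similarly. The likely cause is that early vesicles become coated and negative, then attach to later ones that are still positive, even with polymer to spare. Delivering everything within seconds lets them change sign together and repel each other.

**2. What should she do next?**

She should test much faster addition. First she records the size, PDI and zeta potential of the uncoated stock. She then adds liposomes into excess polymer. For Eudragit S100, a starting recipe is 5 mM lipid into an equal volume of 2.5 mg/mL polymer in 100 mM phosphate, pH 8, stirred at 1000 rpm for 30 minutes on ice.

The decisive step is to compare replicate batches at a slow rate, at 250 µL/s (four seconds), and as one quick injection. She keeps the reproducible condition with the lowest size and PDI relative to the stock, and dismisses rate only if the fastest addition also fails to help. Zeta potential confirms adsorption but cannot rank the rates. Electron microscopy is needed too, since clusters can hide behind a low PDI. Support for the rate effect comes from a single formulation, so she must measure her own gain.

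**3. What if the particles still aggregate?**

She can stir faster, dilute the liposomes or raise their charge. She should also try polymer concentrations on both sides of the current one, with everything else fixed. A shortage causes aggregation, but more is not always better. S100 helps up to 2.5 mg/mL and is untested beyond that, whereas extra chitosan, for example, can raise size and PDI, at least with slow addition.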